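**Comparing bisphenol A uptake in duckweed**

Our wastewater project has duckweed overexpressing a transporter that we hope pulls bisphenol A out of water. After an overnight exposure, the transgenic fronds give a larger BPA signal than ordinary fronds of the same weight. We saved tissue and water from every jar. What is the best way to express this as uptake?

Measure BPA together with its conjugates in both fronds and water, and report the fraction of that total held by the fronds. Work in moles per jar: retention = frond total/(frond total + water total). Check that recovery of the dose is comparable between genotypes.

Plants readily glycosylate BPA, so your signal may be a small remainder. With such substrates, an exporter can leave more free compound in tissue while greatly reducing stored conjugates. Whether yours does is an open question. Claim uptake only if retention exceeds the control's and the water total drops.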